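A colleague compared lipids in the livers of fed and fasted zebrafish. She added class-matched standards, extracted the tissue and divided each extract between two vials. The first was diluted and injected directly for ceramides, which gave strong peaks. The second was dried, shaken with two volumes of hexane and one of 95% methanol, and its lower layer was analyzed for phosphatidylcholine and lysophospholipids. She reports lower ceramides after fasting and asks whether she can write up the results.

Washing with hexane against 95% methanol is the usual way to remove fat, and its flaw is that ceramides leave with the fat. At that water content, their methanol-layer signal can be less than half what anhydrous methanol gives. When ceramides must be measured in that layer, about 2% water is the better starting point.

Here, however, the ceramides were measured from the first vial, which never underwent the partition. They had no hexane layer to escape into, and their peaks were strong enough without cleanup. The washed vial supplied only phosphatidylcholine and lysophospholipids, both of which remain in methanol at 5% water. Her preparation suits both measurements, and there is no reason to repeat it with drier methanol.

She should proceed normally by dividing each peak area by that of its class standard from the same injection, converting to an amount, and normalizing to tissue mass. After the ordinary checks of blanks, linear range and quality control samples, she can compare the groups and report the ceramide decrease with its confidence interval.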